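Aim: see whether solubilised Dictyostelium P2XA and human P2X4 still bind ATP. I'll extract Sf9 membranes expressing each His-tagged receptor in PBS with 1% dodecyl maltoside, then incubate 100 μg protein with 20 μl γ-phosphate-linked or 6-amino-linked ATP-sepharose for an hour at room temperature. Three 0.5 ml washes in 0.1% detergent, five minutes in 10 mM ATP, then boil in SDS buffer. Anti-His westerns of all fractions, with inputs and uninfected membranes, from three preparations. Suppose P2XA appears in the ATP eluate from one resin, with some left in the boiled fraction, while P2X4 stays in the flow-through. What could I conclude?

Detergent-solubilised membrane proteins can stick to beads or linkers, so capture alone would be weak evidence. Could that explain P2XA here? A merely sticky protein should either trail off through the washes or stay until boiling, and would probably do so on both resins. Instead, P2XA survives three washes and comes off one resin with free ATP. P2X4, in the same detergent and membrane background, passes through, so the beads are not trapping receptor micelles indiscriminately. Provided the eluate band clearly exceeds the last wash, sticking is a poor explanation.

The remainder in the boiled fraction is unsurprising. A single five-minute elution is rarely complete, particularly for a trimer that can hold several immobilised ligands. The inputs confirm that both receptors were extracted, and the uninfected membranes establish that the bands are recombinant protein.

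Preference for one resin makes sense because the two linkages obstruct different parts of ATP. The same constraint limits the negative result: P2X4 encloses both the adenine and the phosphates in its binding pocket, so it could reject either tethered form while still binding free ATP. It could also have lost activity in detergent.

The conclusion is that at least some P2XA retains ATP binding after solubilisation in dodecyl maltoside and tolerates that particular linkage. P2X4 shows no detectable binding to either resin under these conditions, which leaves its ability to bind free ATP open.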